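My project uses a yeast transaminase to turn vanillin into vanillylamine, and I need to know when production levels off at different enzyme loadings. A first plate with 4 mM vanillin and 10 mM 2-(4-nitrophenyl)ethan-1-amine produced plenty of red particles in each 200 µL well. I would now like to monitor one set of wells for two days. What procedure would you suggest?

The key is to grow those particles into a transparent layer on the seal. Dispersed in the liquid, they make it opaque, and absorbance becomes only a rough guide.

Cover quadruplicate reactions and blanks tightly with optically clear adhesive PCR film, and measure time zero. Put the plate on the shaker face down, at 600 rpm and 37 °C if your enzyme tolerates it, making sure the liquid reaches the adhesive. For every measurement, turn it face up, average nine positions per well at 440 nm, and put it back face down. The same film stays attached for both days, because removing it takes your signal away too.

Give 0.1–1.0 mM pyruvate standards the same treatment until they finish reacting, about 24 hours, ideally confirming depletion by HPLC. To get product, subtract their fitted intercept from your blank-corrected absorbance and divide by their slope.

Quantitation extends to 1.0 mM, just 25% of your vanillin, so a plateau above that may reflect the assay. If necessary, reduce the volume per well and recalibrate. Performance past 36 hours is unestablished, so watch that finished standards hold steady, and verify important yields by measuring vanillylamine itself.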